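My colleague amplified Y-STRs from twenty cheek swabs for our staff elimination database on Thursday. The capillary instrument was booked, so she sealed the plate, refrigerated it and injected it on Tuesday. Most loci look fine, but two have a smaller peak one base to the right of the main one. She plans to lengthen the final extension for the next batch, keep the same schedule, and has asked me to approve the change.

I would change the storage instead. Leftover Taq can add a second untemplated base to A-tailed product even at 4°C, producing a peak one base too long that may eventually replace the allele. Longer extension cures peaks one base short, but encourages this one. She should reamplify, inject an aliquot at once, and freeze the rest at −20°C straight after cycling. Three volumes of formamide or about 3 mM EDTA also works. Kits differ, so she should refrigerate one untreated aliquot until the usual injection day. Growth of the extra peak only there would support this explanation.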